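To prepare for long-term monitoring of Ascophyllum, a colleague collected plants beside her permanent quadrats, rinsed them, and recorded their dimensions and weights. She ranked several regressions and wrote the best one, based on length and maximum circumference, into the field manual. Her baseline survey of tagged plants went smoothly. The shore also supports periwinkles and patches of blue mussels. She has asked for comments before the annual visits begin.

Almost anyone would start by choosing the equation with the highest R². However, that ranking describes clean, harvested plants. It cannot show whether the measurement will remain possible after mussels settle in the quadrats.

In such a year, byssus threads knit the canopy together. Measuring around the tangle counts mussels as algae, while teasing it apart breaks the monitored shoots. One choice creates apparent growth, and the other causes real loss.

I recommend redoing the baseline now. For plants over 10 cm, measure length L and the circumference c of all shoots 2–3 cm above the holdfast, with consistent tape placement and tension. Measure about 200 outside plants likewise before cleaning and weighing them, and fit ln(mass) = a + b ln(L × c). Use a separate length regression for plants of 2–10 cm. Correct for back-transformation bias and total each quadrat.

R² will fall, but the series can survive a heavy settlement. Support for this precaution is observational and slim, so log fouling at every visit and remeasure a subset to check consistency.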